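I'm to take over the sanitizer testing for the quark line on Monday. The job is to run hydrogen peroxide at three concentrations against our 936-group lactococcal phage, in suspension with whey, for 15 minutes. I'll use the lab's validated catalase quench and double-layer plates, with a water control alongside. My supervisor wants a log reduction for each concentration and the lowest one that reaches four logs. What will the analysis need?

My first question is whether I can take a countable plate at face value. I wouldn't with a polymeric biguanide (PHMB) sanitizer, where titers of these phages can fall, rise again and disagree between dilutions. That would mean comparing a time course and perhaps reporting only minimum survival. But my sanitizer is hydrogen peroxide, and it gives consistent titers with 936-group phages in suspension. The planned design is enough.

So I'll quench at 15 minutes, dilute, plate and count as we normally do. Each titer is the plaque count divided by the product of the volume plated, in mL, and the overall dilution, written as a fraction. I need to include the quench in that dilution.

The log reduction is then log₁₀ of the water control titer minus log₁₀ of the treated titer. Four logs corresponds to one survivor in ten thousand, or 0.01% of the control. I'll put the three reductions in a table and recommend the lowest concentration that meets that mark.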